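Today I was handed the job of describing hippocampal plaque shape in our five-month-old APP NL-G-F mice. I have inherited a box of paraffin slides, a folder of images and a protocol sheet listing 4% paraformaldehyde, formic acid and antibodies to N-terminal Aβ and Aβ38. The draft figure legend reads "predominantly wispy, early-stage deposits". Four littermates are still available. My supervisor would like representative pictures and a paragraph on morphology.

Paraformaldehyde followed by formic acid, in a knock-in mouse, is what catches my eye. That combination can make plaques look wispy and smear Aβ38, however well it serves human tissue. I cannot call these deposits early-stage yet.

I will saline-perfuse the littermates and immediately give one hemisphere each a day in Davidson's fluid, mixing 37% formaldehyde, 95% ethanol, glacial acetic acid and water 2:3:1:3. The other halves get paraformaldehyde, with everything afterwards matched. The evidence is only qualitative, so I want to see it myself. If Davidson's shows solid plaques, I will use those sections and rewrite the legend.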